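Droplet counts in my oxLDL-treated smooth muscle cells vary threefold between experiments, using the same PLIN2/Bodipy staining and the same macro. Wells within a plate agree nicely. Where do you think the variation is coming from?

My best bet is the oxLDL itself. Agreement within plates points to something shared by a whole experiment, and oxLDL both varies between lots and keeps changing in the fridge. These are the causes I'd consider, in order:

- The oxLDL differs in oxidation or aggregation. Oxidation alters uptake, and heavily oxidised material tends to stay in lysosomes, giving fewer true droplets. Reserve one lot, store it dark at 4°C with EDTA under argon or nitrogen, and use it within a few weeks. Never freeze or vortex it, and check each batch by agarose gel mobility and TBARS.
- The cells start in different states. Smooth muscle cells change phenotype with passage, confluence and serum. Use one donor or isolate, a narrow passage range and one serum lot, with a fixed seeding density and 24 hours in low serum before loading.
- Staining or imaging intensity drifts. The same macro can give very different counts when small droplets sit near its threshold. Use fresh Bodipy dilutions and fixed acquisition settings, and permeabilise with saponin, since Triton can strip PLIN2 and lipid.

Start with your existing data. Plot counts against oxLDL lot, vial age and passage, then compare raw images from a high and a low run. If droplet area per cell is steady while counts swing, the macro is probably splitting or merging droplets differently.

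Next, run one plate with two oxLDL lots on both early and late passage cells, at perhaps 50 µg/mL for 48 hours, and stain everything together. Include untreated wells and 100 to 200 µM oleate on BSA, and keep those controls in future runs. If oleate stays steady while oxLDL swings, suspect the oxLDL or its uptake. If both move, look at the cells or staining.

If some variation remains, compare treatments within each plate and analyse with experiment as a blocking factor. Before a lot runs out, test its replacement alongside it.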